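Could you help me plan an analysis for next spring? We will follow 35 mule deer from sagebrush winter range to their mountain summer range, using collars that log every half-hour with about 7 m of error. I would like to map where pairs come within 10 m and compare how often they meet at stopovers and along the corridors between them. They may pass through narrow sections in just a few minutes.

To catch those quick passages, model each deer separately with a continuous-time correlated random walk and predict where it is every minute. Expect this to miss some meetings and invent others.

Above all, hold on to the contacts in the original fixes. With collars like yours, some mule deer pairs have lower direct rates after interpolation, although more have higher ones, and some drop out altogether. A map made only from predictions could look richer overall while omitting a pair of travelling companions.

Start with a table containing one row per pair per half-hour. In one column, enter 1 if the recorded fixes are within 10 m. In another, enter 1 if any predicted minute is. Enter 0 elsewhere, and attach the location and whether it is stopover or corridor. Convert both columns to daily rates, then sort the pairs into newly found, entirely lost, higher and lower.

If some come out lower, choose a handful with plenty of raw contacts. Run both calculations again from the same fixes and timestamps, with one distance cutoff, one time tolerance and one daily denominator. For each raw contact, look for at least one close predicted minute in its half-hour.

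When you find one almost every time, the discrepancy lies in how contacts were scored or summed, and you can map the corrected interpolated rates. When many are absent, plot the fitted positions over the fixes. If the deer have been moved apart, the fit is erasing those contacts. That does not settle which version is right, because 7 m of error can also make separate deer appear close.

For pairs that still show losses, report both rates for stopovers and corridors, and draw the map with a raw layer and an interpolated layer.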